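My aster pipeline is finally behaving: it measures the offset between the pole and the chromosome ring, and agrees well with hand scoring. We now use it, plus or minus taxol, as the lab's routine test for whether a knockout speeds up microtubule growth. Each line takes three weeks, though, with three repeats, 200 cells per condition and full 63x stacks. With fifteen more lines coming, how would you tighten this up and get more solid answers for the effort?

I'd first check the assay against direct growth measurements. Your pipeline measures asymmetry well, but knocking out an assembly promoter can give the same taxol-rescued asymmetry as knocking out a growth inhibitor, so you could get a protein's role backwards. This may not hold in every system, so check it in your own lines. Altered microtubule stability, nucleation or chromosome forces can also displace the pole. Even a perfect score won't establish faster growth.

Take the parental line, two hits and a negative, and image EB3 comets in Eg5-inhibited cells at 37 °C, every one to two seconds for a minute. Use low expressers, about 20 cells per condition and three independent days, and track with u-track or TrackMate. If that runs smoothly, make it the primary test for all fifteen, since it may well be quicker and also gives comet number and lifetime.

If live imaging is limiting, keep the asters as a leaner screen. Subsample your existing data to see whether 50 to 100 cells give the same calls, and test 40x with fewer slices against full stacks. Keep three repeats, because day-to-day variation usually matters more than extra cells. Batch lines in glass-bottom 96-well plates with parental and positive controls on each, analyse the continuous offset normalised to aster radius, and save taxol for hits.

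Confirm hits with comets and a second clone or add-back, and track a few negatives to see what the screen misses. Also time spindle regrowth in hits after an hour on ice, including time zero, since slower recovery suggests that the protein supports assembly. Until then, report earlier hits as having taxol-sensitive aster asymmetry, with the direction of the effect undetermined.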